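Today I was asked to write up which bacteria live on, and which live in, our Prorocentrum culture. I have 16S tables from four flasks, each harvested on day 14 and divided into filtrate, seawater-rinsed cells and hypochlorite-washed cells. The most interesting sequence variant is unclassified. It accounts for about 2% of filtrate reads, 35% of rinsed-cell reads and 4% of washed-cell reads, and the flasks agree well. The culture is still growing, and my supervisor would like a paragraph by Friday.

The easy sentence would be that this bacterium sits on the surface, but a resident of the cell interior could give the same numbers. Hypochlorite might damage its DNA within the host, or it might multiply inside while a more numerous infectious stage waits outside. Either effect would recur in all four flasks, so their agreement does not help me choose.

Here is what I need to do.

1. I will base the association on rinsed cells versus filtrate. I must not turn 4 divided by 35 into a proportion living inside.
2. I will place the variant in a phylogenetic tree. Membership of an obligately intracellular group would favor internal replication despite the drop.
3. I will sequence 18S, in case another eukaryote is the real host.
4. I will run taxon-specific fluorescence in situ hybridization (FISH) with an antisense control, using orthogonal views of confocal stacks to distinguish internal from wall-bound signal. This is the deciding step, and I will confirm it by transmission electron microscopy if possible.
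5. I will inspect many cells, since a taxon that dominates reads may be absent from most hosts. Digital PCR and FISH flow cytometry will give bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive). That count includes attached bacteria.
6. I will sample the whole growth curve, since relative abundance can shift severalfold.

For Friday I will write: "The variant was closely associated with the alga, making up 35% of reads after rinsing and 4% after hypochlorite. Its location is unresolved. Depletion is compatible with surface attachment, intracellular growth with an extracellular stage, or loss of internal DNA during treatment."

The evidence behind this caution is narrow, and internal DNA damage is unproven, so I have no correction to apply. The images may yet show a surface bacterium.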